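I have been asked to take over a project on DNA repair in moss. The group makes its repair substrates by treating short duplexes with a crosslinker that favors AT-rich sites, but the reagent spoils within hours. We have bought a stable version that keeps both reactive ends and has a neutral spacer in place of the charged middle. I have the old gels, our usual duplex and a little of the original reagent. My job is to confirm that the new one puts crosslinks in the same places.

My first thought is to try the usual duplex and raise the dose until I see a band. But that would only show that the reagent can react there. It could be its worst site.

What was the middle doing? If it was a cationic hydrogen-bond donor in the minor groove, it was attracted to AT-rich DNA and obstructed by guanine amino groups. Losing it would hurt our site and help GC sites. Nothing makes those changes stop at a tie, since the remaining scaffold has preferences too. The order could flip with both reactive ends intact, so I need a broader plan.

1. I will order matched duplexes with one candidate site each, because overlapping sites inflate yield. I will put GC pairs at central, reacting and flanking positions, singly and doubly, since one may be tolerated where two are not.
2. I will run both reagents on every duplex, alongside untreated controls, at the same pH if possible. The duplexes the original rejects matter most, because a reversal would show up there.
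3. On denaturing gels, I will divide crosslinked intensity by crosslinked plus uncrosslinked intensity. I will keep each reagent below saturation on its own best substrate and rank the duplexes separately for each, since effective doses differ.
4. I will locate the modified bases by heat depurination, piperidine cleavage and fragment analysis. An empty crosslink position on the gel could hide adducts on one strand.
5. I will check the intact crosslinked duplex for the expected added mass, remembering that isomers weigh the same.

I will approve the swap only if the rankings and reacting bases agree, including at rejected sites. The evidence for reversal is thin, and pH or a mixture of reagent forms could contribute, so I will let the panel decide.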